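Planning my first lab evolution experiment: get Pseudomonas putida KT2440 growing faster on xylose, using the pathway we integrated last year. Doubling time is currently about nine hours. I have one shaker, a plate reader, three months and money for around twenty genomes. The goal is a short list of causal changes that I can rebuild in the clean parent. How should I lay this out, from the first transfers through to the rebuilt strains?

I'd evolve six independent lines for six weeks, leaving two for sequencing and five for rebuilding.

- Start from separate colonies in 10 mL M9 with 5 g/L xylose in 50 to 125 mL flasks, at 30 °C and 200 rpm. Freeze the founders and carry an uninoculated flask.
- Transfer 1:50 in exponential phase, initially about every two days, increasing frequency or dilution as growth improves. Expect 120 to 200 generations. Avoid wall growth, which selects for biofilm.
- Each week, freeze stocks, streak for contamination and compare growth with the parent in the plate reader.
- At week six, sequence the parent and two verified fast clones per line at 50-fold coverage or more, reserving seven genomes for rebuilt strains. Grow clones on xylose for DNA, since amplifications collapse without selection. Run breseq against a reference containing your insert, and inspect coverage of each pathway gene, because amplifications can arise without flanking repeats and may span only part of the insert.
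- Pick three to five changes, favoring genes or promoters hit in independent lines. Build them in parallel by pEMG/I-SceI or sacB exchange, mimicking any amplification with a stronger promoter or second copy, and compare growth with parent and evolved clones using at least three biological replicates. If singles fall short, combine mutations found together.

Practice the editing method during the transfers, since rebuilding is likeliest to overrun. If yours is the isomerase pathway, check before starting that gcd is deleted, because it diverts xylose to xylonate and its loss could dominate your results.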